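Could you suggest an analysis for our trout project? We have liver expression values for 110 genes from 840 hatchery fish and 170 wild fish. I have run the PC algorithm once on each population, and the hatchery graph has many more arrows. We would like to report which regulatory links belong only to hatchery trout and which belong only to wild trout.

Some extra arrows may be weak shared links that only 840 fish can reveal. Cutting to 170 throughout would also erase real hatchery links, usually a worse loss, so give each question its own resampling.

Fit PC to many draws of each of three kinds, recording the fraction of graphs containing each link:

- For W, draw 170 wild fish with replacement.
- For H, draw 840 hatchery fish with replacement.
- For Hsub, draw 170 hatchery fish without replacement.

Rank hatchery-only links by H − W, which preserves your power, although some weak shared links will slip through. Rank wild-only links by W − Hsub. Here, shrinking the hatchery set tends to lower the subtracted term while leaving the wild evidence intact, so overall ranking quality (AUROC) generally holds or improves.

Before reporting, simulate plausible network pairs at your two sizes. Check AUROC and precision-recall area in each direction, with and without orientation, and choose cutoffs by F1. If precision is your priority, try W − H too, because matching helps less dependably there.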